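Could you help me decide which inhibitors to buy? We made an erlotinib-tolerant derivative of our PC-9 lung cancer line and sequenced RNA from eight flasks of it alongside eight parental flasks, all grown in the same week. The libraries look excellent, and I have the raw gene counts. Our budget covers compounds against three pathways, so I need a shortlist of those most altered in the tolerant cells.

The standard route is gene-set enrichment analysis (GSEA) with shuffled sample labels, but with flasks this alike it could send you shopping for the wrong compounds. When replicates barely vary, abundant genes earn outsized signal-to-noise scores. Shuffled data lack those extremes, so a pathway can look enriched on the strength of two or three genes, even with eight replicates.

Start by estimating dispersions from the raw counts in edgeR. Values near or below 0.01 are a strong warning. Next, normalize by median of ratios and calculate (tolerant mean − parental mean)/(tolerant SD + parental SD) for each gene. Order the genes by mean count and draw a boxplot of scores for every 1,000.

If the boxes keep widening beyond a few tens of reads, submit all expressed genes, with their signed scores, to preranked GSEA using the classic statistic and gene-set permutation. If they stay level and dispersions mostly exceed 0.1, label shuffling is fine.

Before ordering, check that no candidate rests on a few abundant leading-edge genes. Confirm your three with camera too, because correlated genes make preranked results optimistic.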